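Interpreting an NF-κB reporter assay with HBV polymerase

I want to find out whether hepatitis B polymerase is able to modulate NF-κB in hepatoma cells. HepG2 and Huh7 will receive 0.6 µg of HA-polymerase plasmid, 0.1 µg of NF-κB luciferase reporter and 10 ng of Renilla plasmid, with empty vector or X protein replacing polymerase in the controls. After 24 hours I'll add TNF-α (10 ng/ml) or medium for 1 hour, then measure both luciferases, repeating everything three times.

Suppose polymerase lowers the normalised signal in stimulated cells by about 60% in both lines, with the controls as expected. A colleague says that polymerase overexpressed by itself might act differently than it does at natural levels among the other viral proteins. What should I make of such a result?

You could conclude that polymerase is able to inhibit TNF-α-induced NF-κB reporter activity in hepatoma cells, reducing it to about 40% of the control level under these conditions.

Your colleague is right that a protein's effects can depend on its abundance and partners. During infection, polymerase is made in small amounts, and it is packaged into capsids with viral RNA, so less of it may be free to meet signalling proteins. That would matter if you were claiming that polymerase suppresses NF-κB by 60% in an infected liver. You are asking whether it has the capacity to modulate the pathway, and expressing it alone is a direct way to find out, because the effect can be assigned to polymerase without the other viral proteins contributing.

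The design supports that reading. Empty vector keeps the DNA load equal, Renilla corrects for differences in transfection and cell recovery, and the X protein control shows how the system responds to another viral protein delivered in the same way. Agreement between HepG2 and Huh7 across three repeats also makes a peculiarity of one line or one transfection unlikely.

Report the reduction for each line with its variation between experiments, and state that ectopically expressed HBV polymerase inhibits TNF-α-induced NF-κB-dependent transcription. How much this contributes during infection is a separate question, and your conclusion does not depend on answering it.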